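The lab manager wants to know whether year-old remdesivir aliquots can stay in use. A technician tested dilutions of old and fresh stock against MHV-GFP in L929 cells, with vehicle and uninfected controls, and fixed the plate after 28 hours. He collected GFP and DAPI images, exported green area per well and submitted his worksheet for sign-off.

The natural first move is to compare the two green-area curves and keep the old stock if they agree. However, a dim well can mean either protection or advanced infection. This virus fuses cells, which then die and lose GFP, sometimes without detaching. At 28 hours, a weakened stock could leave dark syncytia that pass for protected cells.

Sign-off should wait for a second measurement from the DAPI images. Group tightly packed nuclei and retain the large clusters, whatever their fluorescence. Adjust spacing and size limits until hand-marked syncytia are recovered and equally crowded uninfected wells give almost none. List cluster count and area next to green area and total nuclei, all per imaged area.

For each infection measure, compute 100 × (vehicle − treated) / (vehicle − uninfected). Keep the aliquots if they suppress both GFP and syncytia at similar doses to fresh stock while preserving cells. How much the original worksheet missed is uncertain until he overlays the masks and counts the dark clusters.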